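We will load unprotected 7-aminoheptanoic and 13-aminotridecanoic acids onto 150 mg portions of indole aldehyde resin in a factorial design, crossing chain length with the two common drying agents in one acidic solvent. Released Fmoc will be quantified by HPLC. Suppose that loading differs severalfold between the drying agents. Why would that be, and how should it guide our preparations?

In acetic acid/methanol, molecular sieves yield approximately three times the loading of trimethyl orthoformate, although acid can attack them. The cause is unresolved. Consumption of amine or aldehyde by orthoformate and basic behavior of the sieves are untested proposals. Our assay measures only the gap, so we will report it without assigning a mechanism.

For preparations, we will shake each portion with twenty equivalents of amino acid and 5 g of 3 Å sieves in 12.5 mL of 3:2 acetic acid/methanol (37 °C, 18 hours). We will then remove the sieves and reduce with NaBH3CN, vented in a hood.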